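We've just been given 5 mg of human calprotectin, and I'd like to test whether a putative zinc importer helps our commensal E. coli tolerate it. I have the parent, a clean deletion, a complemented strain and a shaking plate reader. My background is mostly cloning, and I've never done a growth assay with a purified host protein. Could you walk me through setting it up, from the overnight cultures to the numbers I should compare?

Run a calprotectin dilution series against all three strains, with a zinc rescue.

1. Aliquot the protein and store it at −80 °C. A usual buffer is 20 mM Tris pH 7.5, 100 mM NaCl, 3 mM calcium chloride and 5 mM mercaptoethanol. Calcium strengthens metal binding.
2. Grow three independent LB overnights per strain. Dilute 1:100, grow to mid-log, wash and adjust to OD600 0.1.
3. Per well, combine 38 µL LB, 60 µL protein in buffer and 2 µL cells. Try final concentrations of 0, 60, 125, 250 and 500 µg/mL, which takes under 1 mg for nine cultures.
4. Include cell-free blanks and repeat the top dose with 50 µM zinc sulfate, using another 0.45 mg.
5. Use the inner wells, fill the perimeter with water, and read OD600 every 15 minutes for 16 to 20 hours, shaking at 37 °C.
6. Subtract blanks and divide each area under the curve by that culture's zero-protein value. Compare strains across doses, treating each overnight as one replicate.

You're looking for inhibition of the deletion at lower doses, reversed by complementation and zinc. Pilot with one culture each, since batches vary, and go up to 1 mg/mL if nothing is inhibited, doubling any added zinc or manganese.

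Calprotectin also binds manganese, and that shortage can hide a zinc defect. If parent and deletion are inhibited equally, repeat the series with 25 µM manganese chloride and no added zinc. This may not help in every organism, so check in a pilot that the parent recovers more than the deletion.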